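How can a signal grow when you have added no more target? Take HIV-1 capsids in the nucleus, where a jacket of host protein keeps antibodies away. A drug that displaces the jacket restores staining in HeLa-derived cells. T cells need methanol as well, and nobody knows why.

Or take a protein complex tough enough to survive blotting detergent. It can carry the small modifier SUMO yet look unmodified, presumably because it stays partly folded. Long incubation in concentrated loading buffer separates the subunits, and there is the SUMO. In each case, all that changed was exposure.

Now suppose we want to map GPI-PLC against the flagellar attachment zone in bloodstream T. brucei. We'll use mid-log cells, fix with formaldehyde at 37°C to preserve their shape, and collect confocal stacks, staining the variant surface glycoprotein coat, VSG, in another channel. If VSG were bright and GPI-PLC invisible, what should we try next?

Notice that the thing we can see lies on top of the thing we can't. Whenever molecules are held tightly around a site, a probe may never get there. Think of VSG as the jacket and GPI-PLC as the capsid, or the buried SUMO. We risk abandoning a sound antibody, or declaring the protein missing.

You will want to strip the cover, perhaps with Triton. Here the comparison breaks down. Warm fixation probably bonds VSG into a covalent mesh, and dissolving lipids leaves that in place. Triton does not bring the staining back.

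So start with fresh cells, and cool them first. Add five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose. Spin at 4°C, wash cold, and fix in 3% formaldehyde for 10 minutes at 0°C, which apparently preserves gaps in the coat. Then stain, and look for a patchy line along the flagellum.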